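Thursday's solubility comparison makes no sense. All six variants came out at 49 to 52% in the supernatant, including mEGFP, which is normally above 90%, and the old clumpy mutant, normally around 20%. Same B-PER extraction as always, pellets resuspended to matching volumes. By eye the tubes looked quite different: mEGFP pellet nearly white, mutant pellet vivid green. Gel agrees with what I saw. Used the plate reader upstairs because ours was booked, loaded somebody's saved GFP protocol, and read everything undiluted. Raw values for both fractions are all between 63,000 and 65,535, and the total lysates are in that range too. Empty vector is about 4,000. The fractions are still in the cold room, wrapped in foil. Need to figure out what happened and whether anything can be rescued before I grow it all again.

The detector was almost certainly saturated. 65,535 is the 16-bit ceiling, so every fraction read near maximum and every ratio came out near 50%. The saved protocol's gain was probably too high for undiluted lysate. Those numbers can't be corrected, but the samples should be fine, since GFP keeps well for days in the cold and dark.

I'll reread them before growing anything:

- Resuspend the pellet fractions and totals thoroughly, since aggregates settle and will skew the split.
- Run the brightest sample at 1:10, 1:100 and 1:1,000 in extraction buffer, exciting around 485 nm and reading around 515 nm.
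- Lower the gain until the brightest working dilution reads about 40,000 to 50,000, and check that a further twofold dilution halves the blanked signal.
- Read everything in triplicate at that fixed gain, with matching empty-vector fractions as blanks.

Percent soluble is supernatant divided by supernatant plus pellet, after blanking and correcting for dilution. The two should roughly sum to the total lysate, and mEGFP above 90% with the mutant near 20% will confirm the rescue.

If the controls are still off, I can quantify the gel bands, which also counts misfolded, nonfluorescent protein. I only need to regrow if that fails and a fresh gel shows degradation.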